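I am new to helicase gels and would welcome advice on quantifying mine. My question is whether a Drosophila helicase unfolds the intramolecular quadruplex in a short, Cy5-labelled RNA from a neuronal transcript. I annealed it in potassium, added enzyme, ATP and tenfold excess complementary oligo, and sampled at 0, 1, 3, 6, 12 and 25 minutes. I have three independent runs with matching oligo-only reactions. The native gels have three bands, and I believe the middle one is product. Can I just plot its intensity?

Product alone cannot answer your question. In potassium, G-rich RNA can fold within one strand or assemble from several, and both forms end up as the same duplex. A helicase may dismantle the assemblies while leaving a stable intramolecular fold untouched, so you need to see whether that fold's own band disappears.

1. Identify the bands. The usual order, from fastest to slowest, is intramolecular quadruplex (M), duplex (D) and intermolecular quadruplex (H). Run folded RNA alone, a duplex marker and RNA annealed in lithium, which should reduce H. A slow band seen without protein is not bound enzyme.
2. Measure every band in every lane, including time zero and controls. Calculate T = M + D + H, adding any other RNA species, and then m = M/T, d = D/T and h = H/T. Use D/(D + M) only if H is negligible throughout.
3. Plot all three fractions against time, with and without helicase.
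4. Calculate intramolecular unfolding as U(t) = 1 − m(t)/m(0). This is the quantity that answers your question. Do the same for h.
5. Test across your runs whether m falls, and whether it falls more than with oligo alone. Subtracting control duplex is no substitute, because it does not identify the source.
6. Fit each declining fraction to f(t) = c + A·exp(−kt), and report its apparent rate k with its starting abundance.
7. Compare the gain in d with the separate losses in m and h. They balance automatically, so look at which species contributes and whose rate resembles that of product formation.
8. If m is flat, report no detectable intramolecular unfolding, and confirm that the enzyme works on a weaker, two-tetrad quadruplex.

The evidence for selective unfolding is narrow, and your helicase may well open both forms. Bear in mind too that the trap misses openings that reverse before capture, and that band losses show only net change if the forms interconvert.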